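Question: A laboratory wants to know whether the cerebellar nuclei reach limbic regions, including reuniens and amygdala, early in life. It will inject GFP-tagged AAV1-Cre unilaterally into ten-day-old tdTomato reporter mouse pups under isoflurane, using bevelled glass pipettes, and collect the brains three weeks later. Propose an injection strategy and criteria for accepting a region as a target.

Model answer: The experiment identifies a source by a marker that can be passed along. Such evidence is ambiguous whenever a second donor is within reach, since the recipient looks the same either way. A marmoset without a detectable transgene in his sperm DNA can still have fluorescent sperm, possibly because immune cells acquired from a transgenic twin supply the protein.

Here the second donor would be any neighbouring nucleus reached by virus. Minute amounts of Cre give full reporter expression, so its targets would look convincing and could be misreported as juvenile cerebellar connections.

In the usual mouse preparation, AAV1-Cre can infect parabrachial neurons although the cerebellar deposit appears restricted, probably by spreading along the superior cerebellar peduncle. Reuniens and amygdala are both parabrachial targets. The extent of leakage in pups is unknown and needs checking in each animal.

Inject a small volume dorsally, accepting some missed targets. Survey the full ipsilateral parabrachial nucleus at constant imaging settings. Weak nuclear GFP, like that in ventrolateral thalamus, fits transsynaptic labelling, whereas GFP matching the core suggests infection. Reject substantially infected animals, and require age-matched retrograde tracing before accepting either limbic target.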